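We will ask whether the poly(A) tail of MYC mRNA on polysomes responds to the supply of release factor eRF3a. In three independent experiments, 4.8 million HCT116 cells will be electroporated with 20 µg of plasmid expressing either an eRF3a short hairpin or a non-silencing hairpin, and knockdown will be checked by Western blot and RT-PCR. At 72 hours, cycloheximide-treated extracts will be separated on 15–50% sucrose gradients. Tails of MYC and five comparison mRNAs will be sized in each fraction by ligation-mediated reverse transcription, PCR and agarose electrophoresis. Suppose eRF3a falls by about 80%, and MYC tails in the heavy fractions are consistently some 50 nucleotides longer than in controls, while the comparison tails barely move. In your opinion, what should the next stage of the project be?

The obvious reading is that eRF3a helps shorten the MYC tail during translation. That is mechanistically reasonable, because eRF3a binds poly(A)-binding protein and links termination to deadenylation, and a short-lived message such as MYC could be especially sensitive. A 50-nucleotide shift is well within the resolution of agarose, and the steady comparison tails argue against a general gradient or ligation artefact.

What could undo that reading is that steady-state tail length also reflects the age of the mRNA. Three days of release factor depletion can alter growth and translation. If MYC messages were destroyed earlier, or left heavy polysomes sooner, those fractions would be enriched for young, long-tailed molecules without any slowing of deadenylation. This would leave the measured shift intact but change its explanation, and the two possibilities can be separated directly.

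The next stage should therefore measure the rate of tail shortening. Pulse-label RNA with 4-thiouridine and follow MYC tail length and abundance over roughly two hours, sampling closely during the first hour, in both total and polysomal RNA. Include cells rescued with hairpin-resistant eRF3a to establish specificity. If tails start at the same length but shorten more slowly, test whether an eRF3a mutant unable to bind poly(A)-binding protein fails to rescue.

The finding that polysomal MYC tails lengthen after knockdown holds, and it justifies moving on to kinetics and rescue, with slower deadenylation as the working hypothesis.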